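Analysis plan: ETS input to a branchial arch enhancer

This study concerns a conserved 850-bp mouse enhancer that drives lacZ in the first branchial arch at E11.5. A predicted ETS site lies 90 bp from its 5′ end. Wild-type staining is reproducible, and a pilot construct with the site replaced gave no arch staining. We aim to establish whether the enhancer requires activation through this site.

Primary comparison. The conclusion will rest on substitutions compared with regional deletion. Substitutions alone can overstate necessity because they may all cause a local disruption that disables otherwise sufficient sequence.

Constructs. Alongside the wild type, we will test two different substitutions covering the whole motif without altering spacing, and 5′ truncations of 140 and 220 bp. Nested endpoints help reveal the loss of additional inputs. A motif-only deletion will not be used, because it could be equally disruptive.

Scoring. For each construct, we will report expressing embryos over all transgenic embryos, with pattern and strength by tissue.

Decision rules.

- Reduction by both designs will support activating input, with the qualification that truncations also remove neighbors.
- Reduction by truncation alone will implicate other deleted sequence.
- Reduction by neither will prompt a search for redundant sites and repeat substitution in an active fragment without them.
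- Silencing by substitution with an active truncation will show that the remainder can function without this input, and will trigger the following tests.

Context test. Segments of 55 and 75 bp spanning the site will each be inverted with and without a substitution. Their different breakpoints control for junction effects. Restored mutant expression will count as support for local disruption only if the matching unmutated inversion is active.

Repressor test. Deleting an activator and an adjacent repressor together can leave expression nearly unchanged. Before rejecting activating input, particularly if inversion does not rescue, we will mutate neighboring sites singly and in combination with the ETS substitution. Elevated or recovered staining will suggest repression.

Limits. Inversion rescue rests on sparse, qualitative evidence, its structural explanation is inferred, and loosely organized enhancers may behave differently. Sequence dispensable beside a reporter promoter can still be needed at a distance, so long-range claims will await editing of the native locus.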